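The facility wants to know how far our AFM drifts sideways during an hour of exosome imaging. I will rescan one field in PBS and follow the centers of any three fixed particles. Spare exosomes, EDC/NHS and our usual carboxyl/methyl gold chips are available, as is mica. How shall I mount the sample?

Tethering soft particles can deform them and leave an unrepresentative few, which misleads whenever they must stand for the suspension. These chips flatten exosomes, probably through hydrophobic contact and direct anchoring. They also yield fewer and smaller particles than poly-L-lysine/glutaraldehyde mica, a loss that volume correction cannot fix.

All that may happen here, but I only need landmarks. A flattened vesicle or an anchored fragment moves across the image just as far as an intact one, and three will do. I will use the usual chips with EDC/NHS, rinse, choose a field, and report the displacement of the centers over the hour.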